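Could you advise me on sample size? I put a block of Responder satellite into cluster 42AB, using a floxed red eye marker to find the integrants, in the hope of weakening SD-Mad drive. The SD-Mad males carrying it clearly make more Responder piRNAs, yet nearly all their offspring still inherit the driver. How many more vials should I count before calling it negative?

Take the marker out first. Its strong promoter may make the extra piRNAs ineffective, and more vials would never reveal that. This rests on little evidence, but checking is cheap. Pass the chromosome through a Cre stock, remove Cre, and PCR-check that non-red flies keep the satellite. Then remeasure piRNAs and drive alongside red and parental males of one background, trusting the excised line. Seek agreement by elevating RNAs from native Responder too. Kipferl loss may not achieve that in testes, so count it only after replicated small RNA sequencing confirms a rise there in your mutant SD-Mad males.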